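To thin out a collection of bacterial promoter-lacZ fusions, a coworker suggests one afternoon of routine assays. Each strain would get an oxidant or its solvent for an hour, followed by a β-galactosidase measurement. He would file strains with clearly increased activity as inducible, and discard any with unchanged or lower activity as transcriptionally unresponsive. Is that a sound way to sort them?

He can keep the clear positives, but he should hold on to the rest too. Cumene hydroperoxide produces less of an enzyme response than an mRNA response from *ahpC*-lacZ in *Mycobacterium smegmatis*, and a derepressed version loses a little activity while gaining a little transcript. How widely this applies is an open question, but the same behaviour here would put responsive strains in the bin.

He should incubate extract from untreated, LacZ-expressing cells with oxidant or solvent for an hour, including oxidant-only blanks. Falling activity sends him straight to mRNA. Steady activity still needs confirming in cells, where the enzyme must also be made. That means comparing background-subtracted activity per milligram of protein with lacZ mRNA from the same flasks, in three or more independent cultures.

Quantitative RT-PCR needs a treatment-stable reference and controls omitting reverse transcriptase. Taking ΔCt as lacZ minus reference threshold cycles, near-perfect amplification gives a fold change of 2^(ΔCt solvent − ΔCt oxidant).

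Unless activity survives in extract and agrees tightly with mRNA, he should let the transcript decide which strains go.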